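A treatment said to abolish an activity often only weakens it, and the remainder can distort an experiment.

The Y512A mutant of the CLC-0 chloride channel supposedly has its slow gate fixed open, leaving the fast gate to be studied alone. The slow gate still shuts frequently, however, and its brief closures make the fast gate seem less often open.

Likewise, a preservative dose of azide is meant to idle a Salmonella biofilm. The cells stay active, possibly by using azide-insensitive metabolism, so a compound that needs their cooperation to disperse them appears not to. Both methods take inactivity on trust.

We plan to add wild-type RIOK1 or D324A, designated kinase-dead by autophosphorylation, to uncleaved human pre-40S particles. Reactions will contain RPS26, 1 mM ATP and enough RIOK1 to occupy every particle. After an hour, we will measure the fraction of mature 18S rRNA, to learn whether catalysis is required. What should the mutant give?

Again, the comparison rests on an unverified blank, and any surviving activity will be credited to something else.

| Case | Assumed absent | What remains | Misreading |
|---|---|---|---|
| Channel | Slow gating | Brief closures | The fast gate closed |
| Biofilm | Metabolism | Responsive cells | Dispersal is passive |
| RIOK1 | ATP splitting | Probably one turnover | Catalysis is ruled out |

Expect substantial maturation, perhaps matching wild type, because no enzyme molecule has to work twice.

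That result would not make catalysis dispensable. On finished subunits, D324A seems to carry ADP and a phospho-aspartate, suggesting that its defect lies in releasing products. Unlike the biofilm's activity, this could escape a routine readout, since trapped phosphate never reaches the solution. Test for one turnover with alpha-labelled ATP, denaturing the sample to recover bound ADP. Add buffer-only and 1 mM AMP-PNP reactions for both proteins. If this non-hydrolysable analogue stimulates maturation, binding probably suffices, and if it fails, leave the question open.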